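# Tofacitinib inhibits monocyte-driven gel contraction when added at 24 hours, but not at the start

In collagen contraction assays, people usually add an inhibitor once at the start and expect it to work at least as well as a later dose. In fibroblast–monocyte gels, that habit can make you wrongly dismiss a pathway. The JAK inhibitor tofacitinib, at 1 µM, strongly inhibits contraction at 72 hours when added at 24 hours. Given the same dose at the start, the gels still contract strongly.

Dosing at the start is still right for the TGF-β receptor inhibitor SB-505124. At 5 µM, it reduces contraction when added immediately, but not when added at 24 hours.

These patterns hold in attached bovine collagen I gels containing healthy human monocytes and dermal fibroblasts at 5:1, in 10% human serum. Whether they carry across fibroblast donors, or to patient cells, floating gels, other concentrations or other JAK inhibitors, isn't established.

One guess is that TGF-β starts the process and cytokines activate JAK/STAT later. Monocytes already raise fibroblast STAT3 reporter activity by 24 hours, though the onset and peak aren't established. Late signaling alone would not explain why an early dose fails. The drug might wear off, or early JAK inhibition might alter monocyte differentiation or trigger compensation.

Whatever the cause, test addition at the start and at 24 hours, alongside vehicle, before ruling out a pathway. The extra arm reveals tofacitinib inhibition that the early dose misses. In this model, add tofacitinib at 24 hours.

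Whether dosing at both times works as well as waiting isn't established, so check before substituting it. Include an arm dosed at both times and a single dose matched to that total. Check viability, and confirm phospho-STAT3 suppression before accepting a negative result.

Then choose your schedule. If the starting dose works in your system, no delay is needed. If it fails but both delayed and repeated dosing work, suspect fading drug activity and either delay or replenish. If nothing works, do not exclude JAK until you know phospho-STAT3 is suppressed. If only the delayed dose works, keep the first day drug-free and add tofacitinib at 24 hours.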